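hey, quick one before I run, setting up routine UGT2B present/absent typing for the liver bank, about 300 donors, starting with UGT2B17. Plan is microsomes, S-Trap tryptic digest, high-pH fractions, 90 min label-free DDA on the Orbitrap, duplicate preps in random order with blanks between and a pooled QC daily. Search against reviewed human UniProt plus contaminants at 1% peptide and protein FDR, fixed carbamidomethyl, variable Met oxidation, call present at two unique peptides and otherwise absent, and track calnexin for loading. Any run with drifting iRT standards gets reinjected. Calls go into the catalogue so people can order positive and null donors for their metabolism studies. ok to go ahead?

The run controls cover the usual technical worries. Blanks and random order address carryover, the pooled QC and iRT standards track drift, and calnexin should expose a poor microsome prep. The harder question is what a donor without the gene would look like in this search. Those microsomes still contain abundant relatives, including the very similar UGT2B15. A peptide is unique in the database, but the spectrum assigned to it could come from a relative's nearly identical or modified peptide. Blanks contain no liver digest, so they can stay clean while this happens. Nor does the 1% FDR guarantee each donor's call. Across 300 fractionated donors, there is a real risk that nulls yield two or more such peptides and are shipped as positives.

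Counting peptides discards the information that would expose this. Real UGT2B17 should give consistent signal across its distinguishable sequence, whereas stray matches should be scattered and much weaker than the same peptides in true positives.

I'd run the samples but replace the two-peptide rule. Recompute coverage using only exclusive peptides seen somewhere in the cohort, plot it against their mean abundance, and put cutoffs in the gap between groups. Patchy trace signal means probably absent, and intermediate donors stay unresolved. Before releasing the catalogue, genotype the probable nulls and representative positives, since very low expression can also resemble absence.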